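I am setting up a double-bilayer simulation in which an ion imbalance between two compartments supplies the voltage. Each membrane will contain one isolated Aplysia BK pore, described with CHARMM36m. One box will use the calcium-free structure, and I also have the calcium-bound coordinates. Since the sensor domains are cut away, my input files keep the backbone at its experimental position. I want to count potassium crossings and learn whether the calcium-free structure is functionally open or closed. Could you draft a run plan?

The most important change is to switch off the backbone restraints before you measure. In this pore with CHARMM36m, a restrained calcium-free structure passes current like an open one. The restraints prevent a small inward movement of the inner helices that turns hydrophobic side chains toward the cavity and expels most of its water. With that movement allowed, expect around a tenth of the current. Generating the voltage by ion imbalance does nothing to free the helices.

1. Build a second box with the calcium-bound pore and take it through every step. It keeps conducting after release, so it provides your reference.
2. Put dummy atoms in every cavity, with a weak repulsion acting only on lipid tail carbons, and retain them throughout. Invading lipids can dry an open pore or disrupt a closed one. State in your methods that this also conceals any real contribution of lipids to gating.
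3. Equilibrate in 1 M potassium for 50 ns with the backbone restrained, so that water and lipids settle first.
4. Remove the restraints from both pores in each box. Run 200 ns with no charge imbalance, and therefore no applied voltage. A shift of about 0.2 nm RMSD is acceptable.
5. Set and maintain an imbalance giving about 300 mV. Collect ten replicas of at least 0.5 µs per box, still unrestrained.
6. For each pore, count cavity waters and calculate current as net potassium crossings times the elementary charge, divided by time.
7. Compare calcium-free and calcium-bound pores that experience the same voltage polarity. Judge hydration against that reference too, because a nearly silent cavity retains some water.

Describe any drying as behaviour of the model, since truncation or the force field may be behind the compaction. Make the open-or-closed call from the released pores.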